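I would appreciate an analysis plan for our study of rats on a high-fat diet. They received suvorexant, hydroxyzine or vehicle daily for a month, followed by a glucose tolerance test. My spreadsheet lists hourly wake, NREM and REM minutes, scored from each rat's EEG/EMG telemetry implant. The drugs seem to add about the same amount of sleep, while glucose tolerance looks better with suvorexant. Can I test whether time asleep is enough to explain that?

Most people would start by comparing the drugs on recorded sleep time and then on the outcome, and here that is the right plan. It would be unsafe if the minutes came from piezo cages, where a rat lying awake under an antihistamine can be credited with sleep. Yours come from EEG/EMG, which distinguishes those states, so use them as they stand.

Average total and NREM sleep for each rat, over the whole day and separately for the light and dark phases. Estimate each drug's gain over vehicle. Then calculate suvorexant minus hydroxyzine, with confidence intervals. Call the durations matched if those intervals exclude differences that are substantial compared with the gain. A nonsignificant test is not enough for that.

Next, compare the area under the glucose curve directly between the drugs. If it differs while sleep is matched, conclude that duration alone is insufficient, noting that sleep depth could still contribute. If the sleep intervals are too wide, say that the question remains unresolved. You need no additional recordings to check the scoring.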